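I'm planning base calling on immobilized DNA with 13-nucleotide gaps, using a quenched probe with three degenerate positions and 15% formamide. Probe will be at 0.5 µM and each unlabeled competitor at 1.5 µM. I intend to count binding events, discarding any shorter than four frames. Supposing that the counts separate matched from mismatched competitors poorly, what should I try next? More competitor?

Best answer: Before changing the dose, look at what your score ignores. An event count gives a long visit and a short visit equal weight, until the short one drops below the cutoff. Yet a rival for a site can reduce the length of visits too. It probably pushes in where the occupant is loosely attached, though suppression of unresolved rebinding could produce the same appearance.

If your matched competitor does this, some of your discrimination is in the durations, and counting events throws it away. You might reject a useful competitor, or add so much that the mismatched ones also suppress binding heavily.

In eight-nucleotide gaps, 100–600 nM of unlabeled complement can markedly lower dwell as well as total binding, with no toehold built in. Other labs have had mixed results, and your gap is longer, so treat this as a suspicion to test on a known target.

Titrate matched and single-mismatch competitors separately from zero to 1.5 µM, with exposures short enough to catch brief events. Fit dwell and count events at each concentration. If shortening contributes, the matched series should show a falling dwell curve. Then rescore by localizations per molecule, which include both frequency and duration, and choose the concentration giving the widest contrast. Validate on known bases, calling each from the competitor that leaves the fewest localizations.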